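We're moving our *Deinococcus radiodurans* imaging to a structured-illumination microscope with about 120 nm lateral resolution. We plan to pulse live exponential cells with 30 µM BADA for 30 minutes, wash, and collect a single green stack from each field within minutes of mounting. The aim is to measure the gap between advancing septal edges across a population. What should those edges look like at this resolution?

Most people would ask about cumulative light damage on that instrument, but one stack per field doesn't require the cells to keep growing under the laser.

My concern is that you are choosing optics for a structure before establishing that it carries any label. A microscope can sharpen only the signal that is there, and active assembly doesn't guarantee that a supplied probe becomes part of the product.

If the advancing edges contain no BADA, you will get a crisp outer ring with an apparently empty interior. You could then score septating cells as not yet started, or spend days adjusting the reconstruction.

That ring is what I'd expect. After this pulse, live *D. radiodurans* has a fluorescent outer wall and essentially unlabelled septa, although septal wall does grow. The mechanism is unresolved. Your instrument might detect a faint trace, but I wouldn't base a gap measurement on it.

Add Nile Red to 15 µM at the midpoint of the pulse and acquire a red stack too. It stains the membranes lining all the septa, so measure your gaps there, after checking that its weaker signal reconstructs well. View green separately to confirm the starting pattern.

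If you also want to know which wall expands, compare green and red-only lengths in stage-matched cells immediately after washing and one doubling later, about 130 minutes in rich medium. Keep the culture in the incubator between those samples, because two-laser time-lapse imaging can stop its growth.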